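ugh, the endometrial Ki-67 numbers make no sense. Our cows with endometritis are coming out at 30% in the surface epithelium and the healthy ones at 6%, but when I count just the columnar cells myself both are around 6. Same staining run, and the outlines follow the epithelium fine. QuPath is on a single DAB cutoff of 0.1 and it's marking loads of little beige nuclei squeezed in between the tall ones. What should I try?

Those little nuclei are most likely leukocytes migrating through the epithelium, lymphocytes if round and neutrophils if lobed. They'd be commoner in endometritis, and neutrophils can stain weakly without dividing, so a cutoff as low as 0.1 counts them as positive and inflates the score. Your manual 6% is probably right.

First, check that you're scoring Nucleus: DAB OD mean, re-estimate the stain vectors and try cutoffs of 0.2 to 0.3 on your most inflamed slides. Choose one that drops the beige nuclei but keeps the weak columnar positives you'd count by eye. If the two overlap, grade nuclei as weak, moderate or strong and check whether the strong class is free of leukocytes. If so, it makes a useful cross-check, though it misses paler proliferating cells.

Then take the small cells out altogether, or they'll swell the denominator and push your inflamed cows too low. Train an object classifier on epithelial cells versus leukocytes, using nuclear size, shape and haematoxylin intensity, with examples from several cows in both groups. Leave DAB features out, and report Ki-67 for the epithelial class only. A nuclear area filter is simpler if the sizes barely overlap. Check against your own counts on a few cows you didn't train on, then run identical settings throughout.

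If the beige persists on a no-primary control, suspect neutrophil peroxidase and freshen the block (3% hydrogen peroxide for 10 to 15 minutes). CD3 on a neighbouring section will identify T cells. If the classifier can't separate them, counting 500 to 1,000 columnar cells per cow by hand, blinded, is perfectly sound.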